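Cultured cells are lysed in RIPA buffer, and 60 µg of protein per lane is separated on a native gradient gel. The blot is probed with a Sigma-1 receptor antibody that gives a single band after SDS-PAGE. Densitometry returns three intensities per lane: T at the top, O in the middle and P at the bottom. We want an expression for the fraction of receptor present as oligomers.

Each intensity is receptor signal plus background. Native gels expose different epitopes, so clean SDS-PAGE cannot guarantee zero background. A knockout lane contains only background, and the top band can persist there, fading at lighter loads. T is therefore probably non-specific, and (T+O)/(T+O+P) overestimates oligomers. Removing T gives

oligomer fraction = O/(O+P).

The evidence for this assignment is narrow, so verify that the middle and bottom regions vanish in knockout lysate on your native gel. Then confirm that treating cells with an antagonist moves signal from P, the protomers, into O.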